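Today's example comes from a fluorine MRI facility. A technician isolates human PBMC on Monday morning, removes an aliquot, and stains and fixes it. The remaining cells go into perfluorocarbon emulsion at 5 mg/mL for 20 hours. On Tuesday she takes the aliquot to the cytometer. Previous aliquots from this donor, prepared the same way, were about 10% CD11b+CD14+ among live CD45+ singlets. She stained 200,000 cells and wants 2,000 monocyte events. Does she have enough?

You may remember that a night in this emulsion can shrink the measured monocyte fraction roughly tenfold while viability looks fine. The cells may stick to the plastic, or they may lose surface CD14. When we analyze cells that have been through that incubation, we provisionally budget for just a twentieth of the unlabeled frequency.

Now follow her tube through the day. She stained and fixed those cells before the rest went into the emulsion. They never met the label, so the ordinary calculation applies.

First, choose a baseline from comparable samples. She has one from the same donor and preparation, and it is 0.10.

Second, divide the target by that fraction. Two thousand divided by 0.10 gives 20,000 live CD45+ singlets.

Third, allow for dead cells and handling. Suppose that viability at staining was 95% and that half the cells survive washing and gating. Divide 20,000 by 0.95 and then by 0.5, and you get about 42,000 starting cells.

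Fourth, add a normal margin for variation between blood draws. Doubling brings us to about 84,000 cells. She stained 200,000, so she has plenty.

Fifth, run the tube. She gates singlets, excludes cells marked by her fixable viability dye, selects CD45+ cells and draws the CD11b+CD14+ gate. She tells the instrument to stop at 2,000 events in that gate, then divides by the live CD45+ singlet count to obtain the frequency. Her relative counting error is roughly one over the square root of 2,000, or about 2%.

Finally, she reports the result as the composition of the starting material. If someone later asks what came out of Tuesday's flask, that will take its own measurement. For the tube in her hand, she can go straight ahead.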